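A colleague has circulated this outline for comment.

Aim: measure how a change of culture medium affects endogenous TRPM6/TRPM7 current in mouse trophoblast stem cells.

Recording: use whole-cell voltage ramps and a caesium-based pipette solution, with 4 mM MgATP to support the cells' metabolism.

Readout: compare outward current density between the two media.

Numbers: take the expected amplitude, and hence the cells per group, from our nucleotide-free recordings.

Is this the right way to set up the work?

Base the cell numbers on a pilot in the final pipette solution, because 4 mM MgATP will probably leave only about 40% of the amplitude in the outline. Native TRPM6 weakens MgATP inhibition only about twofold in these cells, moving the IC50 from 1.5 mM to about 3.2 mM. Heteromers overexpressed in HEK 293 cells are insensitive, for reasons that remain unsettled, so they are no guide here.

My estimate comes from fraction remaining = 1 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM, assuming complete block at saturation. That curve applies to 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA at pH 7.2, with MgATP calculated in WebMaxC.

Please interleave a few cells at 0 and 5 mM calculated MgATP in that solution, reading current at +80 mV after 400 seconds. About 30% remaining supports the estimate. If you land far from that, titrate and fit your own curve. Recheck if you use another chelator, then set the group sizes from the amplitude and scatter in your final solution.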